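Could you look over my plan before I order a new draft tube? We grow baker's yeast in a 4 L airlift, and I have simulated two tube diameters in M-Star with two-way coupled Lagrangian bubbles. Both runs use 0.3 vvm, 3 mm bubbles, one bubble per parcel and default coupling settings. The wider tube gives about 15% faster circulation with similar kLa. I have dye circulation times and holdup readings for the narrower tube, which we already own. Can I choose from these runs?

With one bubble per parcel, every bubble in your runs delivers its whole force to the liquid. Airlift simulations go wrong when bubbles are grouped, because a parcel of N pushes with N^n times one bubble's force, and M-Star has defaulted to a third-law coupling exponent of n = 0.5. Parcels of 50 then roughly halve circulation while hardly moving kLa. The remedy there is n = 1, although that can be unstable at industrial scale. In your case N^n equals 1 for any exponent, so leave the setting alone and make the ordinary comparison.

1. Confirm that both averages exclude startup and hold steady when you lengthen the averaging window.
2. Refine the grid for both geometries, and check that the wider tube keeps its advantage.
3. Compare the narrower tube's predicted circulation time and holdup with your readings.
4. Check that the predicted kLa covers the culture's peak oxygen demand.

If those checks pass and faster circulation is your goal, order the wider tube.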